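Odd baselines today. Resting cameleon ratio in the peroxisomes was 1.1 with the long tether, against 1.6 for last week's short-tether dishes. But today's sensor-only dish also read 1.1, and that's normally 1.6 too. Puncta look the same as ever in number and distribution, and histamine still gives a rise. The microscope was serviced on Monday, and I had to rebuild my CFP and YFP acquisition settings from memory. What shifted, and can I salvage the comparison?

Your YFP/CFP channel balance almost certainly shifted. The sensor-only control fell by the same amount, so the drop isn't evidence of a tether effect. Check these in order:

1. The rebuilt settings probably differ. Recover exposures, gains, excitation and emission bands from the metadata of last week's raw files, then reimage a sensor-only dish. A return to 1.6 settles it.
2. The background or detector offset may have changed. Compare cell-free regions from both days, and subtract background from each channel before taking ratios.
3. The service may have altered the optics. If the first two checks don't restore 1.6, ask the engineer about filters, dichroics and alignment.

You can probably salvage the baselines by dividing each background-corrected ratio by its own session's sensor-only mean. Both tethers then come out at about 1.0, assuming last week's control was its usual 1.6.

Express histamine responses as ΔR/R0, but treat that comparison as provisional, because normalising cancels a gain change without fully correcting altered bleed-through. If the old setup can't be restored, recalibrate using ionomycin with EGTA for Rmin and with high calcium for Rmax.

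Since tether and imaging day are confounded, confirm the result with both tethers and sensor-only dishes in one session, and save those settings as a named preset.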